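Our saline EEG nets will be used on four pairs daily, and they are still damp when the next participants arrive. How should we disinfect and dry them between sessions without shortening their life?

They don't need to dry between participants, since a disinfected, rinsed net can go straight back into the electrolyte. Save full drying for overnight.

After each session:

- Rinse out the saline promptly in lukewarm tap water, keeping the connector covered and dry.

- Immerse the net in the disinfectant approved for your model, agitating gently at first. For EGI nets this has typically been diluted Control III for ten minutes, but confirm the concentration, time and replacement schedule in your manual. Use a timer, because oversoaking shortens net life.

- Rinse in three or four changes of clean water so that no residue reaches the next scalp.

- Blot gently with a clean towel, then soak in fresh electrolyte for the usual five to ten minutes before use.

Allow about 30 minutes for turnaround, with a labeled set of buckets for each net. If that's too tight, alternate two sets of nets in your commonest sizes.

At the end of the day, disinfect, rinse and air dry them near a cool fan, supported so that the elastic isn't stretched. Avoid heat, sunlight, wringing and closed bags, and don't substitute bleach or alcohol unless the manufacturer allows it. A weekly impedance check in a bucket of electrolyte will reveal failing electrodes before they cost you a session.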